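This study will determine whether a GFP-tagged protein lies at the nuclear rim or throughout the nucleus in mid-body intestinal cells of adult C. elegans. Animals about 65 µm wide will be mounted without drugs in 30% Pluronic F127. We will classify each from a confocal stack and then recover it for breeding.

Localization will be scored in adults flattened in gel by pressing the coverslip onto 30 µm spacer beads. Set gel alone permits roughly 100 µm of crawling per five seconds, and 40 µm spacers about 25 µm, smearing rim into interior. The narrower gap limits mid-body and tail movement to 1–2 µm, although the nose swings and internal structures shift a few microns. Because laboratories' results disagree, pilot time-lapses with and without compression will compare nuclear movement per stack with rim thickness. We will image for about ten minutes, then dissolve the gel in buffer and breed the animals.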